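A glance at its error score can condemn good brain-mapping software. The score measures how far apart an expert's landmarks lie once a tissue slice is aligned to an atlas, so it includes the expert's mistakes. Simulated slices with known positions let the two errors be measured separately.

Plant engineers can be flattered instead. When they modify a sugar chain, a probe for the original stops binding, which looks like complete success. Yet certain unwanted chains don't bind either, and it takes mass spectrometry to estimate the proportions. The mechanisms differ, but each reading pools several contributions under one name.

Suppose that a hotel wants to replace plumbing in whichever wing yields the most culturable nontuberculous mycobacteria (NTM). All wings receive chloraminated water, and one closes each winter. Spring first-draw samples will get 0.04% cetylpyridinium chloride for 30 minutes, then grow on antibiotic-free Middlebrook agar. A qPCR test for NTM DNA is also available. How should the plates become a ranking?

A plate, too, pools its contributors, so its total overstates any one of them. The chemical treatment only thins out other microbes, and survivors enter the count as the expert's slips and the unwanted chains enter theirs. In stagnant water rich in bacteria, fewer than 10% of isolates may be NTM, against at least 75% at cleaner taps. The closed wing could come first undeservedly. Abundant NTM DNA wouldn't vouch for its colonies, since standing water can favour both groups.

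A better warning is the heterotrophic plate count, a general bacterial tally: be wary at thousands per millilitre. Identify at least a tenth of each sample's colonies, chosen randomly, by MALDI-TOF mass spectrometry. Rank on count multiplied by NTM fraction, and flag low adjusted counts with high qPCR as compromised cultures.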